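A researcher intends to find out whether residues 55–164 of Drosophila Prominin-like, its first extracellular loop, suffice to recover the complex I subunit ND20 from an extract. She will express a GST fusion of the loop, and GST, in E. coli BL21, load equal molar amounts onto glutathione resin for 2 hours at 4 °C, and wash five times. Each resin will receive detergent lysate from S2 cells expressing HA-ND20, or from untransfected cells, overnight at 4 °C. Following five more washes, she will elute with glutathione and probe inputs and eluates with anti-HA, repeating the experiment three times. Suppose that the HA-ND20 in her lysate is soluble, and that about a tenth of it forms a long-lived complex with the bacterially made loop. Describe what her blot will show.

Since you're assuming that soluble HA-ND20 forms a long-lived complex with the bacterially made loop, the bound tenth should largely survive five washes. Glutathione will then release the GST fusion with ND20 still attached.

The main thing I'd weigh is whether ND20 also sticks to GST or the resin, as a subunit outside its normal complex might during an overnight incubation. To obscure the result, that background would have to approach a tenth of the input. This is unlikely for soluble protein after five washes, particularly as glutathione elution tends to leave material adsorbed to the beads behind. Her equimolar GST control would reveal any binding to the tag.

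Glutathione-binding proteins from the S2 lysate could also appear in the eluates, but they carry no HA tag and are unlikely to displace much preloaded bait. The untransfected samples will identify any antibody cross-reaction.

You should expect an HA-ND20 band, at roughly 20–25 kDa depending on processing and the tag, in the transfected inputs and in the GST–loop eluate from that lysate. The GST-only eluate should be blank or very faint, and the untransfected inputs and eluates should lack the band. The loop eluate will contain up to about a tenth of the HA-ND20 offered, so loading all of it would give a band similar to a 10% input lane. That would show that residues 55–164 suffice to recover ND20 from the extract, although the contact need not be direct.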